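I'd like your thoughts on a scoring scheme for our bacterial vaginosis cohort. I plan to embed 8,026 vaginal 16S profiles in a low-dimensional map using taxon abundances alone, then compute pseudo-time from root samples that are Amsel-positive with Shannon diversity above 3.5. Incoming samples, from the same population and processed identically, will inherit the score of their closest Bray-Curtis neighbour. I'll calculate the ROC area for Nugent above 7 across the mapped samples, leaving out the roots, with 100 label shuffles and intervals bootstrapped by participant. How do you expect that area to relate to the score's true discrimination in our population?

An area measured on the samples that built a map could be optimistic if the map had been fitted to the outcome. Here the embedding uses abundances alone, and Nugent scores play no part in constructing it. Amsel status correlates with Nugent, but it only anchors the starting point, and those roots are excluded from evaluation. Provided that the settings and score direction are not chosen to maximise the area, there is little opportunity for overfitting. Removing the roots drops some easy positives, which would, if anything, lower the area slightly.

The remaining difference is that mapped samples have their own pseudo-time, whereas incoming samples borrow one. This would matter if nearest neighbours often lay far enough apart along the trajectory to reverse the ranking of positive and negative samples. With 8,026 profiles from the same population and pipeline, and vaginal communities concentrated in a few recurring compositions, most newcomers should have a close match. Nugent scoring also largely reflects the balance between lactobacilli and anaerobes, which Bray-Curtis distance captures well. Borrowing should add a little noise, mainly among rare or intermediate communities. Rescoring each sample from its nearest neighbour belonging to another participant would measure that loss cheaply.

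Repeated samples from one participant reduce the independent information, but the participant bootstrap addresses that. The shuffles establish only that discrimination exceeds chance.

The calculated area should therefore be a good, approximately unbiased estimate of true discrimination for Nugent above 7 in this population, including incoming samples. Any loss on transfer is likely to be small, roughly 0.01–0.02 or less, and the area can reasonably be reported with its participant-level interval.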